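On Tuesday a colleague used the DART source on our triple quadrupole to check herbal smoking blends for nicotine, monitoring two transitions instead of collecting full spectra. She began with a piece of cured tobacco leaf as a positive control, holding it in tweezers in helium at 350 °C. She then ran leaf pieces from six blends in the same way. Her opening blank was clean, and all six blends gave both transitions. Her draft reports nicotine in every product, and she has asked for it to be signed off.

These positives need repeating. Bare dried leaf can scorch and shed in the stream, and tobacco fragments caught in the inlet could have supplied nicotine throughout the session. Selective transitions cannot tell where nicotine came from, and the only blank preceded the control.

She should inspect and clean the interface, then contain every sample, including the control. With gloves on, she should fold a 7 cm cellulose filter disc twice, place 10 mg in the cone's point and close it by clamping alone. The point belongs on the gas axis, in a 3 cm gap, with the holder clear of the flow and its height fixed. Nicotine vapour will cross the paper while the fragments stay inside.

Reasonable initial conditions are positive mode, 3 L/min helium, 350 °C, a 50 V grid and 30 s. They are not established for this instrument, and paper often reduces sensitivity, so she should verify a weak positive in triplicate. An empty cone must read clean at the start and after each strong sample. Any claim about trace nicotine needs extraction and LC-MS/MS.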